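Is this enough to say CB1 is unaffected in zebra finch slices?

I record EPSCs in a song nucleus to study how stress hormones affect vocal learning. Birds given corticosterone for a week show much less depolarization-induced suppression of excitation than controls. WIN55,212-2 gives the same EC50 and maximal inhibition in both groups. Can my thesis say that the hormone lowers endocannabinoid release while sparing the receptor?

Your only probe, WIN, is a high-efficacy agonist. It probably needs few working receptors, and its curve can stay unchanged while endocannabinoid responsiveness collapses.

Before writing that sentence, compare both groups using 2-AG, which bypasses synthesis, and THC, a partial agonist that needs most receptors. Start around 0.1–10 µM and 0.01–1 µM respectively, adjusting for slices, and stimulate at 0.1 Hz. If both are weaker, report reduced CB1 function. If both are normal, suspect supply. The evidence comes from cultures and is mixed, so test whether it applies in finches.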